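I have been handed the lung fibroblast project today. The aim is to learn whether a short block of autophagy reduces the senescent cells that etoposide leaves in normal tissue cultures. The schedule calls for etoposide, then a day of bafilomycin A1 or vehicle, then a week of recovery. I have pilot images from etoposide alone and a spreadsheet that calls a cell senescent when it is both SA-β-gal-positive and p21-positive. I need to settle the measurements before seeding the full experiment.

A quick run through that spreadsheet could tell me the senescent cells had gone while they were still in the dish. One day of bafilomycin can almost erase SA-β-gal staining a week later, probably through lasting disruption of the lysosomal enzyme. Having p21 in the rule won't rescue me, because a cell that fails either requirement is rejected. I have to remove the stain from the definition.

Could I vouch for it with LysoTracker? No, that signal can be bright while the stain still fails. Side scatter is doubtful too, since the inhibitor can increase granularity.

So I need DNA content, size and arrest. I'll seed enough to sample and count untreated cells and both etoposide arms before bafilomycin, at washout and after recovery. I'll fix harvested adherent cells in 70% ethanol, add propidium iodide and RNase, and record at least 10,000 events on a log axis. My doublet gate must spare the giants. After aligning on the untreated 2C peak, I'll use the same 2C, 4C, 8C and 16C gates everywhere.

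Dividing cells above 4C by all intact singlets gives my polyploid fraction, and multiplying by the count gives the number per dish. I want both, because delayed diploid regrowth can raise the fraction by itself.

Fibroblasts may well arrest at 2C or 4C, so imaging will probably carry my conclusion. I'll label parallel wells with EdU for 24 hours and score unlabeled cells above the untreated 95th percentiles for area and p21. Secreted IL-8 and VEGF per cell will provide support. I'll also measure death, which can accompany high IL-8.

This interference is known mainly from one colon cancer line at one dose, so I'll keep SA-β-gal in its own column as a check. It should roughly track my score after etoposide alone. If only the stain collapses after bafilomycin, I'll suspect the assay. Spare dishes will show me whether the cells regrow before I call the arrest permanent.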